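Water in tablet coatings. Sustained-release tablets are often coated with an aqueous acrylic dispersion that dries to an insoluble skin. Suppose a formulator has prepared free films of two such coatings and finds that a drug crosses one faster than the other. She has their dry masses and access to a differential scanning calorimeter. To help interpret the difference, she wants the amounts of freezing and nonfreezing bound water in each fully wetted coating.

The decisive work happens before the instrument is switched on. Keep weighed films of equal thickness under excess deionized water for a week. Water enters a coalesced film slowly, so a specimen wetted in the pan and promptly cycled may show no freezing bound water and as little as half its total bound water.

Seal each soaked piece hermetically, taking total water as wet mass minus dry mass. Heat, cool and heat between −60 and 60 °C at 5 °C/min, then analyze the following cooling scan. Free water crystallizes near −20 °C, and freezing bound water is expected around −40 to −50 °C. Divide each heat by a stated crystallization enthalpy. The customary 334 J/g overstates bound water because supercooled water releases less. Subtract free water from total water to obtain bound water, then subtract the freezing portion to obtain nonfreezing water. Express each per gram of dry polymer.

The seven-day guideline rests on a narrow range of acrylics. For tablet coatings, check it with daily weighings and a longer-soaked specimen, and redry pieces to detect leaching.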